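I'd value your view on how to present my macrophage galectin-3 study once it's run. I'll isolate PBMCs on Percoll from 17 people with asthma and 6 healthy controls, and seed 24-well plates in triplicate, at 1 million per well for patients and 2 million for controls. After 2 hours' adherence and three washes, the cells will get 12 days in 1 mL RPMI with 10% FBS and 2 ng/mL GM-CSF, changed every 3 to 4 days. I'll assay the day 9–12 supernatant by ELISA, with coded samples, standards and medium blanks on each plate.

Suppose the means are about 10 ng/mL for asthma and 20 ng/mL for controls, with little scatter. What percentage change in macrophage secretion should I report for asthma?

The galectin-3 in each sample comes from the macrophages in one well, accumulating in 1 mL over three days. The means therefore correspond to about 10 and 20 ng per well. Converting these to secretion per cell requires the number of cells that produced them.

Control wells start with twice as many PBMCs. Washing removes most lymphocytes and leaves adherent monocytes, so similar monocyte fractions and adherence would preserve that ratio. At roughly 10–20% monocytes, patient wells would hold up to 100,000–200,000 cells and control wells 200,000–400,000. Crowding or proliferation could narrow the gap, but both numbers can attach to about 2 square centimetres, and human monocytes divide little in low-dose GM-CSF. Nothing ensures that the counts converge by day 9. A twofold cell difference would explain the entire result, and that is the difference built into the seeding.

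After release, some galectin-3 binds cell surfaces or serum glycoproteins, or is taken up again, and medium changes discard everything made before day 9. The ELISA thus measures net accumulation over the last interval. Medium blanks correct for any serum signal, but neither they nor the standards correct for cell number. Little scatter is also expected when the same imbalance applies to every donor.

No percentage change in macrophage secretion should be reported from these figures, and the apparent 50% reduction would mislead. Both groups give 10 ng per million PBMCs seeded, so the likeliest reading is little or no difference per cell, although seeded PBMCs are too indirect a denominator to prove equality. Since the study has not yet run, seed both groups at the same density, ideally by monocyte count, and count adherent cells or measure DNA in each well on day 12. Then report ng per 100,000 macrophages per 72 hours, and calculate any percentage change from those donor-level values.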